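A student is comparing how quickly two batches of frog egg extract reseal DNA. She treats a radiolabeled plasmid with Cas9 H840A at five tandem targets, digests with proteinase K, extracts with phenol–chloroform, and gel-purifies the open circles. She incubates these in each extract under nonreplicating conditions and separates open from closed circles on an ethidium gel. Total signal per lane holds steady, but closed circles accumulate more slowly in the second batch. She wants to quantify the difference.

Tandem Cas9 targets can give a false negative when nickase accompanies a plasmid into extract and the readout is synthesis after fork collapse. The likely reason is that bound protein obstructs repair. Here, protease treatment and extraction removed Cas9 beforehand, so the ordinary band ratio applies.

The calculation follows from what each molecule contributes. A plasmid runs as an open circle while any nick remains, and moves to the closed band when its last nick is sealed. It carries essentially the same label in both states, and no replication creates daughters or broken forks. Each band's intensity is therefore proportional to its number of molecules.

Let O and S be the background-subtracted open and sealed signals. Their sum represents the whole population, so the fully resealed fraction is S/(S + O). The steady total argues against degradation distorting this ratio.

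She should plot that fraction against time and compare the times to half closure across repeat incubations. A reproducible delay means that the second batch reseals this substrate more slowly. Her five-target plasmid can stay as it is.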